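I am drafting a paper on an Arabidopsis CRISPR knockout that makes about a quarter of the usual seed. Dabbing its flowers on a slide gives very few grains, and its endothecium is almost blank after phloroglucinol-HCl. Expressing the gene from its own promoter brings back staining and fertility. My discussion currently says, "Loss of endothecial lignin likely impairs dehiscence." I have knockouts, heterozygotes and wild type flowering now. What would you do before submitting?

I would remove that sentence until you have seen whether the anthers open and what is in them. The word "likely" still favors a mechanism you have not observed. Your stain mostly reports coniferaldehyde residues, and anthers can lose nearly all of that color while keeping their lignin autofluorescence and opening normally. Your slides would look just as bare if the pollen had aborted. The rescue ties both traits to the gene without showing that either causes the other.

Take at least three plants per genotype, and give priority to the first two experiments.

1. Cut sections of buds and fresh flowers covering anther stages 11 to 13, and stain with toluidine blue. Expect an open septum at stage 12 and an open stomium at stage 13 in wild type. Track pollen throughout, as normal numbers at stage 11 can fall afterwards.
2. Put intact anthers in Alexander stain. Score purple, filled grains against green, collapsed ones. Dabbed pollen will not reveal whether the rest is trapped or gone.
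3. Check surviving grains for three nuclei with DAPI, and germinate them in vitro.
4. Clear anthers and record endothecial autofluorescence on the confocal, using 405 nm excitation and a 420–530 nm window without changing settings. A retained signal suggests different lignin composition, pending chemical analysis. A weak one supports less deposition.
5. Pollinate knockout pistils with wild-type pollen, where poor seed set indicates a female defect too. Cross heterozygotes with wild type both ways, and look for fewer than 50% heterozygous progeny as evidence of a gametophytic effect.

If pollen is held in closed or late-opening anthers, you can claim impaired dehiscence, as occurs in some secondary wall mutants. If opening is normal and grains are collapsed, report abortion and present the staining separately. There is too little evidence to say how common that second outcome is, so let your sections decide.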